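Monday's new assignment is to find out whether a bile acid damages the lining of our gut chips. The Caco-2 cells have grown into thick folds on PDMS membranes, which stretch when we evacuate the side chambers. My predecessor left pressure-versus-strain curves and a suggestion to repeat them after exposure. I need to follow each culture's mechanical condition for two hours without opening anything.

Those curves mostly describe silicone, so I will use them only to confirm linearity. Cells too soft to alter the extent of stretch can still drag on the return, making it about half again as slow. I need to time that return.

I'll let the membrane settle at about 10% strain, dump the vacuum and record six seconds at twenty frames per second, keeping landmarks in focus. Leaving out the initial jump, I'll fit their strain with ε(t) = ε_rest + A·exp(−t/τ_c) and check the residuals. I'll track this retardation time in dosed and vehicle chips, with several releases per time point.

Above all, each chip needs its own cell-free reference. That means about an hour of trypsin, visual confirmation of removal and more movies with the tubing untouched. A slide toward that reference, beyond the scatter, would point to lost integrity, which I'll compare with junction staining in companion chips.

Not every lab sees this effect, so I must establish that our healthy chips really recover more slowly than stripped ones.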